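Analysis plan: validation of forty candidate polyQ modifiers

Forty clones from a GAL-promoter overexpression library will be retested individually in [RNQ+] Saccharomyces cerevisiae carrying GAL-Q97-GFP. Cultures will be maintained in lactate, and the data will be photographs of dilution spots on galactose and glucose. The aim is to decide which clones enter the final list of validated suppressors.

**Primary comparison.** Each clone will be judged against empty vector after both have spent a night in galactose. Direct transfer from lactate produces only scattered colonies even with Hsp104, so demanding full spots by that route would reject true suppressors. Preinduction makes their growth uniform and leaves inactive clones inhibited.

**Strains.** All transformants, including vector and Hsp104 controls, will be newly made from a single [RNQ+] stock, since differences in Rnq1 aggregation alter Q97 sensitivity.

**Cultures.** Cells will grow at 30°C in selective minimal medium with 0.67% yeast nitrogen base and 2% lactate. One portion will move to 2% galactose overnight while the remainder stays in lactate. We will not passage for days in galactose, which raises soluble Rnq1 even in wild-type cells. Both portions will be adjusted to a common density and spotted in tenfold steps on galactose and glucose.

**Pilot.** The controls and one clone will go first. Preinduction will be retained if it alone gives uniform rescue with the vector still inhibited, and dropped if direct rescue is already uniform. Vector growth will prompt examination of Q97 expression and Rnq1 state. Failure of Hsp104 by both routes will prompt examination of its expression and the induction time.

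**Scoring.** A provisional hit must outgrow the identically handled vector on galactose, with comparable loading on glucose. Isolated colonies on direct spots will be counted and reported beside the vector count at the same dilution. They depend on which gene is present and will not be excluded as spontaneous escapers. We will not convert preinduced growth into a percentage of cells protected, as the overnight step might enrich cells making less Q97.

**Final list.** A clone will be listed as validated when rescue recurs after retransformation and Q97-GFP is still expressed.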